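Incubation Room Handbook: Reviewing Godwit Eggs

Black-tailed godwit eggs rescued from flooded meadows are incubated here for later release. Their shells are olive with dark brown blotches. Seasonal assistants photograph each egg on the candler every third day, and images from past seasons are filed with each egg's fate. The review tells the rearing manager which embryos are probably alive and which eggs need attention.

1. Photograph both ends and retrieve references of similar age, because normal appearance changes during incubation.
2. Base your call on the outline of the air space at the blunt end. Record sharp and smooth as alive, smeared as not alive, and bad images as unreadable. Decay softens this outline, and infertile eggs also lack a clean one.
3. Never record death because you cannot find vessels. Blotches and pigment can obscure them in healthy eggs.
4. Settle borderline calls from the pointed end, where a well-defined, uniformly dark shadow favours life. Size is unhelpful by itself, because decomposed yolk also looks large.
5. Leave young eggs with smeared outlines undecided, since the outline takes time to sharpen. Find the cutoff age from archived eggs that hatched.
6. Before scoring, take a blind test on unfamiliar archive images, counting correct calls separately for living and dead embryos. These cues come from ibis and need checking in godwits.
7. Refer suspected deaths to the manager, because disposal is irreversible. The manager recandles for halted growth, a shifting shadow and fluid entering the air space on gentle tilting.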